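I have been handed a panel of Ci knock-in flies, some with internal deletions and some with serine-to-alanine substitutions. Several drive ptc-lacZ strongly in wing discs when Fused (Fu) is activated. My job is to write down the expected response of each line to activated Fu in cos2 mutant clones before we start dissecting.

I should first list what each allele has lost among the Fu sites, including S218, S286/T294, S1230 and S1382. With every site intact, I predict strong stimulation even without Cos2. With a cluster missing, I predict a fall or no change, however many sites remain. That includes the hyperactive deletions, because their strong response probably depends on Cos2 helping Fu use an incomplete set. The evidence is limited, so I will test the with-Fu minus without-Fu difference two-sided, with and without Cos2, beside dose-matched wild type.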